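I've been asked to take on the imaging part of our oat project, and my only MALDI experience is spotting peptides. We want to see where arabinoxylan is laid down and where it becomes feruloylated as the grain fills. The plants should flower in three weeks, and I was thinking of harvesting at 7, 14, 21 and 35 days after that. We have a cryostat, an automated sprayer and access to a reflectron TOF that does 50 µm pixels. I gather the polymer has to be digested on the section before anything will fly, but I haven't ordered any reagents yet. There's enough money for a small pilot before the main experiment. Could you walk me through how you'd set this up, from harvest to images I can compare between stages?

I'd digest with xylanase plus acetylxylan esterase and image plain and feruloylated fragments together. Order a pure GH11 xylanase and a CE6 acetylxylan esterase (both free of feruloyl esterase activity), wheat arabinoxylan, xylo-oligosaccharide standards, maltoheptaose, DHB, carboxymethylcellulose and conductive slides now, and practise on spare grain.

Your dates are sensible. Tag panicles at flowering and take primary grains from matching positions on at least three plants per stage. Dehull, freeze in 2% carboxymethylcellulose and store at −80 °C. Cut 20 µm sections near −20 °C, using cryotape for crumbly older grain. Dry, then rinse in 70% ethanol to remove sugars.

Pilot roughly 10, 100 and 500 U/mL xylanase, desalted and lightly sprayed, for two to four hours in a humid box at 40 °C. Prewarm the lid, since drips smear images. Include no-enzyme sections and an arabinoxylan spot. Spray DHB (20 mg/mL in 50% acetonitrile) containing maltoheptaose for normalisation, and acquire m/z 400 to 2000 in positive reflectron mode. Look for sodium adducts at 701, 833 and onwards, with feruloylated partners 176 Da higher. If signal is weak, try lichenase pretreatment and rinsing to clear oat's beta-glucan, or a GH10 xylanase.

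Young wheat arabinoxylan is heavily acetylated, and the M+2 isotopes of acetylated fragments at 743 and 875 mask weak feruloylated peaks at 745 and 877, overstating early ferulate. Oat may differ, so pilot each stage with and without esterase. If 42 Da acetyl ladders appear, increase the esterase until they vanish, then use that mix throughout. Avoid alkali, which also strips ferulate.

Put all four stages on each slide and compare feruloylated to plain ratios by tissue. Cross-linked arabinoxylan resists digestion, so check any late decline against UV autofluorescence on adjacent sections.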